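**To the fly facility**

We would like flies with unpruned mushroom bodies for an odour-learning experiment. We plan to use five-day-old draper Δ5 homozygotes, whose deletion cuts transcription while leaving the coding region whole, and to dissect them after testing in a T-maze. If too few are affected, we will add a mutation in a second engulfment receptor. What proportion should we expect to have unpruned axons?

**Reply**

Your design relies on a gene being off when only its expression has been hindered. Such genes can go on supplying enough product to do the job, so that the "off" group resembles the "on" group. A bacterial switch moved from E. coli to Pseudomonas putida, for instance, can be almost fully active without inducer, possibly through a shortage of repressor.

Δ5 is far less leaky than that, but it does make Draper, and pruning happens to tolerate the reduction well. Expect only a minority of mushroom bodies to be affected. You would mostly be testing normally pruned flies, and could miss a learning effect while concluding that another receptor compensates.

Please try a verified protein null before adding a second mutation. A draper coding null disrupts pruning with complete penetrance, though that figure rests on limited evidence and deserves a pilot in your background. Obtain one that removes every isoform, and confirm protein loss in pupal brains. Dissect it alongside Δ5, wild type and the pruning ligand's null, and include a rescued line. If it matches the ligand null in frequency and severity, use it for the maze and skip the double mutant.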